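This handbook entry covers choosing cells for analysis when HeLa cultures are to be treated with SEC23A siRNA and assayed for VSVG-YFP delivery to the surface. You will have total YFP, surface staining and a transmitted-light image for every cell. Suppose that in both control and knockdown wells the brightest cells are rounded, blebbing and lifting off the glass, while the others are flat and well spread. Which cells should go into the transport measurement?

Healthy bright cells normally deserve keeping, because SEC23A knockdown slows VSVG most in them and a brightness cap removes the clearest defect. These cells, however, are visibly dying.

1. Exclude them as usual. Whatever is killing them, their surface-to-total ratios are not valid measures of transport.
2. Apply the same health criteria to every well, so that selection does not favor one condition.
3. State the expression range that remains, since your conclusions cover only that range.

Go ahead with the analysis on the healthy, cargo-positive cells.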